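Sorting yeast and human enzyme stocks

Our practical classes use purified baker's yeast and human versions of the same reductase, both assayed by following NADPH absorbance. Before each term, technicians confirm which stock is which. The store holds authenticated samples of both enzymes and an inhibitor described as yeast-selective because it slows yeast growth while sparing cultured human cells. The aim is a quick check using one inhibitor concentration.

A quick high-dose check could wrongly reject the human stock, because an enzyme spared in cells may be inhibited once purified. Likewise, "human-specific" iFSP1 substantially inhibits purified mouse FSP1 at 30 μM.

1. Titrate both authenticated reductases in the class assay at fixed substrate concentrations, since growth results cannot supply enzyme IC50 values.
2. Use √(yeast IC50 × human IC50), where separation is greatest. A 40-fold window leaves roughly 15% and 85% activity.
3. Derive limits from repeated reference runs. If the ranges overlap, use intact mass, because this dose cannot distinguish the stocks.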